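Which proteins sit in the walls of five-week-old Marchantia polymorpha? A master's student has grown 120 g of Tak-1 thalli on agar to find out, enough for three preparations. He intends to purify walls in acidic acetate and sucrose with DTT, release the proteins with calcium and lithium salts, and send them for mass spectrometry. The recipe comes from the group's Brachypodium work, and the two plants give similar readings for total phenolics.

An identification requires a protein to leave the wall and yield peptides of predictable mass. Attached phenolic oxidation products can spoil both. How much oxidation occurs depends on where the phenolics sit and which enzymes reach them, so matching totals offer no reassurance. Mature Marchantia can turn almost black despite DTT, probably because its walls retain phenolics and it is rich in oxidases and peroxidases.

Next consider the protection. The reactive share of DTT is 1/(1 + 10^(9.2 − pH)), roughly one part in 40,000 at pH 4.6. Tris(2-carboxyethyl)phosphine, or TCEP, stays effective there.

Finally, the pigment survives gel filtration, which means the student has to act before homogenizing.

He should therefore supplement his 5 mM acetate and 0.4 M sucrose with fresh 10 mM TCEP, 20 mM DTT, about 1% PVPP and protease inhibitors. He should reset the pH to 4.6 and only then blend, at 4°C. This explanation is likely but unconfirmed, so he should check that a small portion gives a light brown extract and crisp bands before committing the rest.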